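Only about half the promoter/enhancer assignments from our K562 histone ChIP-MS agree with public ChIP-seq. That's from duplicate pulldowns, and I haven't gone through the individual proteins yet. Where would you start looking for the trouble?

I'd start with how the assignments were made. With two categories, half is chance agreement, and a common cause is forcing near ties into one class. Plot the log2 H3K4me3/H3K4me1 ratio (or your equivalent) for one replicate against the other, coloured by ChIP-seq label, and see where the disagreements fall.

- If they cluster near zero or have few peptides, the calls are too weak. Require enrichment over IgG and a twofold preference in both replicates, leaving the rest unassigned.
- If the whole cloud is shifted, suspect unequal IP yield and normalise to core histones or median intensity.
- If strong, reproducible calls disagree, examine the reference. Many factors bind both classes, distal peaks can win by sheer number, and H3K4me1 also flanks promoters. Rescore good ENCODE K562 datasets by signal over the same histone marks you pulled down.
- If the replicates disagree or everything resembles IgG, suspect the pulldowns or a sample swap. Check labels, washes and shearing, aiming for 200 to 500 bp.

Look at a few known proteins first: TAFs and PHF8 should clearly favour H3K4me3. If they do, reanalysis will probably be enough. If they don't, test the IPs by qPCR at known promoters and enhancers before repeating in triplicate. For important proteins that remain ambiguous, use CUT&RUN in your own cells.

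Also flag PRC1 and PRC2 subunits and check agreement with and without them. In mouse ES cells they spread around repressed promoters where both marks are similarly low, so PRC2 can tip into false enhancer calls. K562 may differ, and this alone is unlikely to explain so many mismatches.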